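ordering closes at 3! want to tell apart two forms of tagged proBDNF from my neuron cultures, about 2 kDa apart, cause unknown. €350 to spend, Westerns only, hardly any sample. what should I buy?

Buy PNGase F and lambda phosphatase, in the smallest packs. Together they should come to roughly your budget, and if you can only afford one, get PNGase F. ProBDNF has one N-glycosylation site in its prodomain, and a difference in its occupancy or processing is the best bet for 2 kDa. Lambda covers phosphorylation. Check that buffers and manganese are included.

Split one sample four ways: mock, PNGase F, lambda and both. Use the least that gives a clear band, add protease inhibitors, and leave out EDTA and phosphatase inhibitors. Denature all four alike, add NP-40 and give PNGase F 1 to 2 hours at 37 °C, then lambda with manganese 30 to 60 minutes at 30 °C. Run them side by side on a 12% gel and blot for the tag.

Watch whether the gap closes, since both bands may drop without merging. If neither enzyme alone closes it, compare PNGase F alone against both, because a glycan may hide a phosphate or its shift. If it survives everything, clipping, O-glycans or resistant phosphates remain possible, so reprobe with a borrowed antibody against the end opposite the tag.

Skip new antibodies and Phos-tag today. Any change could go on Endo H, which distinguishes an immature ER form. Rehearse on transfected HEK cell material before spending your neuron sample.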